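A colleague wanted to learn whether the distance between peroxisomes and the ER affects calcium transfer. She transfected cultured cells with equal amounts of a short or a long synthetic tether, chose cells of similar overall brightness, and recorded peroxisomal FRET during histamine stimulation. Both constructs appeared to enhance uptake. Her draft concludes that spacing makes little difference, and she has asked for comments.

The conclusion is premature because the cells still have their native tether, ACBD5. Two constructs can both boost uptake on top of existing contacts yet differ in their ability to replace them.

She should test each tether and a non-bridging control under both control and ACBD5 siRNA. The siRNA goes in 72 hours before imaging and the plasmids 24 hours before. An immunoblot should confirm depletion, and faster peroxisome movement before stimulation should confirm detachment. The key test is the tether-by-depletion interaction, with independent transfections as replicates.

Similar brightness also fails to isolate spacing. A linker can change how much protein reaches peroxisomes and whether they gather near the nucleus. She should measure both, select cells with overlapping peroxisomal tether signal, and compare them at similar positions.

Since tethers can lower the resting ratio, the revision needs baseline, peak and rise, repeated with a cytosolic sensor. Any difference remains a construct effect unless electron microscopy shows distinct gaps while contact extent, targeting, position and cytosolic responses are comparable.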